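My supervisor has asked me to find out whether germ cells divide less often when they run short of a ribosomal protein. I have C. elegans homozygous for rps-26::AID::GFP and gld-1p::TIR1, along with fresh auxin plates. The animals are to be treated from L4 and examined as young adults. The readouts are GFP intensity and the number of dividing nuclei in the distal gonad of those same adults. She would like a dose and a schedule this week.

Do I need a different strain? The gld-1p driver is a poor choice when the goal is to lower ribosomal protein in the next generation, since hatchlings can emerge with normal levels despite heavy maternal dosing. That job calls for sun-1p, which also acts in early embryos. But I am measuring the distal gonad of the treated animal, which is where gld-1p is mainly active. Nothing has to persist through oogenesis or embryogenesis. I will keep the strain and run an ordinary dose series.

1. I will synchronize the worms and raise them without auxin until L4, keeping food and temperature constant.
2. I will split them among solvent-only plates and plates with 50, 250 and 1,000 µM IAA, stored away from light. The controls will be the same tagged strain, because the tag itself can affect the animals.
3. After 24 hours, I will image distal gonads with identical settings, subtract background, and express mean GFP intensity relative to the controls. That shows directly whether the protein has fallen in the cells I care about.
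4. I will check a somatic tissue in the same images, where the signal should be largely unchanged.
5. I will choose the lowest dose that gives clear depletion while leaving the gonad intact enough to score. If the gonads are badly disrupted, I will shorten the exposure.
6. At that dose, I will stain dissected gonads for DNA and phospho-histone H3, score them blind, and divide mitotic nuclei by total nuclei in the progenitor zone.
7. I will repeat this on three separate days and include a TIR1 strain without the degron, with and without auxin, to check for effects of the treatment itself.

I can send her that schedule today, with no new cross required.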